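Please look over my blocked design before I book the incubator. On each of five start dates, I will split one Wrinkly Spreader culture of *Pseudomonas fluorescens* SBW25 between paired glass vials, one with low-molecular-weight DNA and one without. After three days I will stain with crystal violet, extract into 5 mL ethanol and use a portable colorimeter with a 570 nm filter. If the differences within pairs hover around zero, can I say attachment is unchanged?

No. In these biofilms, added DNA increases the dye remaining on the glass after ethanol, while the ethanol reading stays close to the control's. Pairing cannot remove that bias, and your colorimeter sees only dissolved dye.

Keep every vial. Drain the ethanol, add 5 mL of 10% v/v acetic acid, leave for 1 hour and read at 570 nm again. Expect roughly twice the residual dye with DNA. Absorbance depends on the solvent, so calculate your paired differences separately for ethanol and acid, and base your conclusion on both sets.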